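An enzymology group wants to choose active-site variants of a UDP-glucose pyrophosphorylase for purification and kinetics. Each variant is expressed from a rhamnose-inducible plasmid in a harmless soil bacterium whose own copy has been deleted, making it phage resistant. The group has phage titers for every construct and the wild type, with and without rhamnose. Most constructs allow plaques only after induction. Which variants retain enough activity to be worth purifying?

Before ranking anything, titer the empty-vector mutant on rhamnose. Plaques reflect receptor restored by the enzyme or by the sugar itself, which can act without a mapped bypass or measurable polysaccharide recovery. Dead variants could thus look active.

Define E as a strain's titer divided by the wild-type titer, both on rhamnose. Since E(empty) captures rescue without enzyme, only the gain from E(empty) to E(variant) belongs to the variant. Shortlist those reproducibly above that baseline. If the baseline already approaches one, these plates cannot distinguish variants, so repeat with a non-sugar inducer.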